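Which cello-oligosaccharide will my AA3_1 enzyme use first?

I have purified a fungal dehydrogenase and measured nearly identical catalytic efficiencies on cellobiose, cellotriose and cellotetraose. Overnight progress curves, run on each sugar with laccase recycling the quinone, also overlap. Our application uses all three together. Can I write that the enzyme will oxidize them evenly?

People normally predict this from kcat/KM times concentration, but separately measured constants can understate a preference for longer chains. Even overlapping progress curves cannot settle it, because the sugars never competed. The evidence is limited to one enzyme, so test yours. Combine the sugars equimolarly in triplicate, keeping your recycling system and the same enzyme per reducing end. Measure each sugar and acid chromatographically while conversion is still partial. Then compare ln(1 − fA)/ln(1 − fB), where f is fractional conversion, with the efficiency ratio. Meanwhile, write that the efficiencies are similar but longer chains may go first.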